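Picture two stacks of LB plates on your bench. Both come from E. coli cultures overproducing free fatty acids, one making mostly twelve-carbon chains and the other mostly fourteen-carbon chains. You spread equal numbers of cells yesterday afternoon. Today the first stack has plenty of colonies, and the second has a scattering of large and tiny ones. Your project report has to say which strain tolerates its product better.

Most of you would pick the first, since both had the same time to grow. But suppose you closed a marathon after three hours. Would you know how many runners could finish? You would only know how many were fast.

Your plates pose that problem. Bacteria stressed by their product can straggle in for around five days, probably because they need time for repair, and sister strains can keep very different paces. Those mixed colony sizes are a hint. The second strain could end up with many more survivors. It could also stay behind, and today you cannot tell.

So leave the finish line open. Mark what you see, keep the plates at room temperature where they won't dry out, and mark again every day. Plan on five days at least, but hold that number lightly, as it has not been widely tested. Your signal to stop is two straight days with nothing new in either stack. Then divide final colonies by cells plated, and give me two results per strain: what fraction grew, and how long the count took to settle.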